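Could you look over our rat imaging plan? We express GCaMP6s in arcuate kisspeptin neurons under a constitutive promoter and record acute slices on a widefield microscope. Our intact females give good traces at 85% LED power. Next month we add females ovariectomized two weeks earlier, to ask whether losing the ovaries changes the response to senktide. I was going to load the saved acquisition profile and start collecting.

Try that profile on pilot slices from both groups first, using your highest senktide dose. In mice, these neurons can show severalfold brighter resting GCaMP6f fluorescence after gonadectomy, despite a constitutive promoter and apparently similar indicator protein. If rats behave similarly, 85% power could saturate the camera and flatten the responses you want to compare. The mouse evidence is narrow, and your species and indicator differ, so test for the effect.

Image both groups at one nonsaturating setting and compare background-subtracted fluorescence between events. Then inspect raw pixel values at the senktide peak. If one setting avoids clipping and keeps the dimmer group above noise, use it throughout.

Otherwise, fix exposure and gain and adjust the LED until baseline histograms match, starting with the 90th percentile below about 30% of the camera's range. Log the measured power, recheck the peaks and compare bleaching.

Report (F − F0)/F0, where F0 is resting fluorescence, remembering that a brighter resting cell gives a smaller value for the same absolute rise.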